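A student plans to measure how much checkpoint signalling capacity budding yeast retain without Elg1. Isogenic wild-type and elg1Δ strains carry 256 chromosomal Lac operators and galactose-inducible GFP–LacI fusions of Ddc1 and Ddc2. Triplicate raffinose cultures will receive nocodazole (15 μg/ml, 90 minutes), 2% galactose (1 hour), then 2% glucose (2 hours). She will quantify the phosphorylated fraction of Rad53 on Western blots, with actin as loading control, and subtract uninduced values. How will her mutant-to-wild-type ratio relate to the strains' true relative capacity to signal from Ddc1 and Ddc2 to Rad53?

I first wonder whether losing Elg1 could stop the fusions gathering at the array. There are only 256 sites, while an hour in galactose should make, roughly, thousands of molecules of each fusion. In a nucleus of about 3 femtolitres, a thousand molecules is around 0.5 μM, far above the nanomolar or tighter affinity of LacI. Expression would have to collapse to leave operators empty, and binding needs no PCNA unloading. The mutant does recombine more, but array contraction should affect few cells unless the starting clone already carries it. A look at the GFP foci would reveal that.

Next I consider timing. Raffinose cultures double in roughly two to two and a half hours, so 90 minutes of nocodazole will not arrest every cell. Harvest comes at 4.5 hours, however, when nearly all should be in G2/M. Glucose stops new transcription, but existing fusions should persist in these undivided cells.

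Could the readout saturate? If wild-type Rad53 were fully shifted, a weaker mutant signal could look nearly normal. Yet one array holds only a few hundred sensors, more like a single lesion than massive damage, so I expect a substantial but incomplete shift. Her blot will show whether that headroom exists, and subtraction should handle the mutant's modest basal phosphorylation.

I therefore expect her ratio to be a fair approximation of the strains' relative capacity to signal from co-localised Ddc1 and Ddc2 to Rad53 under these conditions. A low value would indicate a real signalling defect.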